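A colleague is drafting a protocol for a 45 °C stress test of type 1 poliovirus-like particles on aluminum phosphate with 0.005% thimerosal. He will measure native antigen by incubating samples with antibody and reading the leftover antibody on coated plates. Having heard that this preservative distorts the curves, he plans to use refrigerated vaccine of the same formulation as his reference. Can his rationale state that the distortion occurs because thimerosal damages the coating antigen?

No. He can state that 0.005% thimerosal lowers maximum optical density and changes the slope without heating. Coating damage is only one candidate, alongside an effect on the antibody or on the sample particles.

He should run antigen-free placebo and unheated vaccine with and without thimerosal. Lower placebo signal would prove interference without distinguishing coating from antibody. His reference would then be the right first attempt, although it hides its own existing damage.

He should describe the effect, drop the causal claim, and require 80–120% recovery with at most 20% relative standard deviation.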